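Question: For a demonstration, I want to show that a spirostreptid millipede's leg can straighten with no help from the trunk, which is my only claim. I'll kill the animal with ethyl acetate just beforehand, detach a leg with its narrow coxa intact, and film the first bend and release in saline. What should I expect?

Best answer: You might fear that dead muscle will hold the leg curled, but ethyl acetate leaves a fresh specimen limp.

Your plan resembles those in which a supply is cut off and a forgotten remnant keeps things working. There probably is such a remnant here, since the coxa seems to keep hemolymph inside, where bending pressurizes it. That would mislead anyone who took the recoil as proof of an elastic joint.

But you are asking only whether the trunk is needed, and the trunk really is gone. Trapped fluid and springy cuticle both belong to the leg, so either gives the same answer.

Go ahead as planned. Expect the leg to straighten in well under a second, much as an attached one does, and tell your audience that it did so without the trunk.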